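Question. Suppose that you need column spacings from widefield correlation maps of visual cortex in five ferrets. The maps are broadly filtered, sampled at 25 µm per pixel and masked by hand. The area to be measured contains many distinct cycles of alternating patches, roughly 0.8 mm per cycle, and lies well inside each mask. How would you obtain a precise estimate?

Model answer. Fitting a period to masked data can mislead, because some period always scores highest. A flat correlation map can yield a realistic spacing, probably from the mask's edges, which is why doubtful maps are tested against uniform ones.

That failure needs a map with too little repeating structure to govern the fit. These have many visible cycles away from the border, so the columns themselves supply the wavelength, and an ordinary analysis will do.

Fit Morlet wavelets to maps from a grid of seeds, using k = 7, 24 orientations and 0.005 mm steps from 0.5 to 1 mm. Average the best local wavelengths over the chosen area, and report one spacing per animal.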